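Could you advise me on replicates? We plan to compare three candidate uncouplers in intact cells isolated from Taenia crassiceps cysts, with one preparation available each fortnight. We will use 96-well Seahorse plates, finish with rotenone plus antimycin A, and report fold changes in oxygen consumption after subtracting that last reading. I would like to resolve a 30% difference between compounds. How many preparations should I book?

Before counting preparations, look at what you will divide by. It is the difference between two readings, and it exists only if a drug makes the second lower than the first. When the drug does little, such a difference is mostly noise, and ratios built on it swing wildly or change sign. If your cells barely respond to the final injection, you could spend months adding replicates and still conclude that the compounds are indistinguishable.

I raise this because intact Echinococcus multilocularis germinal layer cells can keep consuming oxygen at the same rate after rotenone plus antimycin A, although FCCP stimulates them. What remains therefore cannot be labelled non-mitochondrial. Only one laboratory has described this, and nobody knows why it happens, so for Taenia it is just a suspicion.

Spend your first preparation on inhibitors versus vehicle, with mammalian wells to check the stocks. Keep your correction if you get a clear plateau. If the trace stays flat, drop it, and divide each well's rise after compound by its own rate just before that injection, following oligomycin. Put DMSO and FCCP on every plate, and book at least three independent preparations, using their scatter to decide whether a 30% difference needs more. Reserve cells from each for TMRE imaging, where a true uncoupler should lower the membrane potential.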